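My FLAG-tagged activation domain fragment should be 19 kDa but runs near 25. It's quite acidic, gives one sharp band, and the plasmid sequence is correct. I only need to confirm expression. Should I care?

No, that's very likely your protein, and you can count it as expressed. Acidic activation domains commonly run several kDa above their predicted size because they bind SDS poorly. The FLAG tag is acidic too, and adds about 1 kDa, or about 3 kDa for 3xFLAG, if you haven't already counted it. With a correct sequence and one sharp band, 25 instead of 19 is unremarkable.

The only control I'd want is an untransfected or empty vector lane on the same anti-FLAG blot. If the band is absent there, you're done. If this happens to be an IP sample, check the input too, since antibody light chain also runs near 25 kDa.

Note the predicted and apparent sizes in your figure legend and carry on.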